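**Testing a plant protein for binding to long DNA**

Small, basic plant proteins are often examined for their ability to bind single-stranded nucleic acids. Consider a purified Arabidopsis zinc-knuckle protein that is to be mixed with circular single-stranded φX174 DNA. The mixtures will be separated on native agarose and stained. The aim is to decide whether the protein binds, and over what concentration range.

Search on both sides of the free band, because binding does not always slow DNA. HIV-1 NCp7 compacts dilute M13 circles in magnesium and speeds them through 1% agarose. Whether the plant protein acts similarly on φX174 must be determined.

Titrate it through saturation on 1 ng/µL DNA in 20 mM Tris-HCl pH 7.4, 100 mM NaCl, 1 mM MgCl₂ and 1 mM DTT, allowing 30 minutes at 37 °C. Digest half of every mixture, including a protein-free control, with SDS and proteinase K. Run the pairs on 1% agarose and act on the pattern as follows.

| Observation | Action |
|---|---|
| Bands only slow. | Score retardation for these conditions. |
| Only trailing smears or well signal appear. | Dilute both partners and repeat. |
| Nothing shifts. | Assay binding another way, since compaction can mask slowing. |
| A fast band persists after digestion. | Investigate degradation or lasting refolding. |
| Digestion restores a fast band to the free position. | Count it as a shift, and size the particles by light scattering if you wish to claim compaction. |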